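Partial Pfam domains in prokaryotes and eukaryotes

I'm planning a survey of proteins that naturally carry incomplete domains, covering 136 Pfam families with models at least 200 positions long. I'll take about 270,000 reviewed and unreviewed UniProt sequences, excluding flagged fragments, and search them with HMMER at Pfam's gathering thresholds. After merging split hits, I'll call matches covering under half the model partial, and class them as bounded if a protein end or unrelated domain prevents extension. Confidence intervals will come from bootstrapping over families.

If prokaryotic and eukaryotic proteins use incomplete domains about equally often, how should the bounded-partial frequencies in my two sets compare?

What I would actually be counting is real incomplete domains plus incomplete database sequences, so equal biology gives equal frequencies only if the errors are similar. Excluding flagged fragments removes known truncations, but a wrong gene model with a plausible start and stop usually carries no flag. If it ends inside a domain, it fits the definition of a bounded partial exactly.

I doubt those errors are balanced. Prokaryotic genes suffer from wrong start sites and frameshifts, but are generally continuous reading frames that are easy to predict. Eukaryotic models also suffer from missed exons, split or fused genes, incomplete transcripts and nonfunctional splice forms. Merging split hits cannot restore sequence missing from the entry.

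Is that enough to matter? Losing over half of a large domain usually prevents folding, so real cases should be rare. As a rough illustration, if the true frequency were 1% in both groups, and errors added 0.5% in prokaryotes and 3% in eukaryotes, I would see nearly a threefold difference. Errors on that scale are plausible among unreviewed entries. Bootstrapping over families would preserve this bias because it runs across families.

I therefore expect bounded partials to be noticeably more frequent in the eukaryotic set even if real usage is equal, with both frequencies inflated. Before interpreting the gap, I would compare within families, separate reviewed from unreviewed entries, and check candidates against orthologues, newer gene models, full-length transcripts and neighbouring genomic DNA for the missing portion. The eukaryotic excess should shrink substantially among well-supported proteins.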